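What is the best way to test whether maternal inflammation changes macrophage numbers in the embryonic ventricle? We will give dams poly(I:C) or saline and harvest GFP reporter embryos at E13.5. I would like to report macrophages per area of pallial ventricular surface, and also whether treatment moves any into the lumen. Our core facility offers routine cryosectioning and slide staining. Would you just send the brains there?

Nearly all intraventricular macrophages in the normal living E13.5 pallium lie on the ventricular surface, and your preparation has to keep them there. Cryosections on slides do not. Surface counts come out substantially low, and some cells appear in the lumen, which is just the effect you hope to test.

Fix the entire embryo in 4% paraformaldehyde for a night at 4°C. Support the hemisphere in 1% agarose and make 500 µm slices on a vibratome. Lay each, still in gel, on a coverslip with 1 mm corner supports, then gently add more 1% agarose and another coverslip. After setting, lift off the glass and immunostain the embedded slice. Follow all of this, since it is the combination that is known to give lifelike counts and positions.

Use a confocal microscope and make sure antibodies reach the planes you score. For a few slices per group, compare native GFP counts in the set gel with counts after staining. Troubleshoot the preparation if coverage is patchy or cells disappear. Otherwise, run your comparison on these slices and skip the cryosectioning service.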